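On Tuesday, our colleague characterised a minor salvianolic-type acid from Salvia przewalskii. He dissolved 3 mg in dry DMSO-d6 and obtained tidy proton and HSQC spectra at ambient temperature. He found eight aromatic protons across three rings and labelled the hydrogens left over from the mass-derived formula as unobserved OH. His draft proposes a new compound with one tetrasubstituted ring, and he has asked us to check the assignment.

Accepting this draft could give that ring one substituent too many. These acids can lose aromatic and oxymethine signals to selective broadening, even in HSQC, so eight is only the minimum.

He should spike the tube with a few microlitres of D2O and recount, watching especially for broad peaks that were previously invisible. If signals are still lacking, he should run warm HSQC and HMBC, beginning near 328 K. Recovery is not guaranteed, but substitution should stay undecided until the formula balances without assumed hydroxyls.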